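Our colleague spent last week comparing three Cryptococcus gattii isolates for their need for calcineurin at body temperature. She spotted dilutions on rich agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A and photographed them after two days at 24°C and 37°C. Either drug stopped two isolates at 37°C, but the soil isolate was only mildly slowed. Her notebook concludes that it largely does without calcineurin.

The plates establish drug tolerance, but probably give only a minimum for dependence. Agreement between the compounds is less reassuring than it looks. Although they bind separate proteins, neither is guaranteed to inhibit fully inside the soil isolate, whatever happens in its neighbors. She should anticipate a harsher deletion phenotype.

She should repeat her layout in fivefold steps, adding two independent catalytic subunit deletions per isolate and, ideally, native-locus complements. On vehicle, n spots lost relative to the parent indicate about a 5^n-fold reduction, after allowance for 24°C defects. If the untreated deletion trails the drugged parent, inhibition was probably partial. If drugs worsen the deletion, off-target toxicity could undermine even that minimum. Another 48 hours at 24°C will reveal whether heated cells survived.

Residual mutant growth would not rescue her conclusion, because an edge on agar can be absent in broth. She needs triplicate shaken growth curves at both temperatures, for up to 96 hours, before ranking the isolates. Precedent is sparse, and real differences may remain.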